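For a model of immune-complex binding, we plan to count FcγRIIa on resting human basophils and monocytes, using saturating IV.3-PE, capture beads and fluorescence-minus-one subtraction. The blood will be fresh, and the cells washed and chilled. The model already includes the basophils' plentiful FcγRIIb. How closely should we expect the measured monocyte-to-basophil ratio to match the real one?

You are saturating one receptor in the presence of a close relative. An antibody that merely prefers its target starts occupying relatives at such concentrations, and this matters most where they outnumber the target.

IV.3 can do this with FcγRIIb. Monocytes, which carry mostly IIa, should barely be affected, but basophils would read high, making your ratio too small. Background subtraction won't fix that.

Pre-block IIb in every FcγRIIa tube. On ice with azide, add a validated Fc block such as Human TruStain FcX, then unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Add IV.3 without washing. Laboratories differ on this cross-reaction, so compare blocked and unblocked samples yourself. B-cell staining should fall to near background while monocytes hold steady.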